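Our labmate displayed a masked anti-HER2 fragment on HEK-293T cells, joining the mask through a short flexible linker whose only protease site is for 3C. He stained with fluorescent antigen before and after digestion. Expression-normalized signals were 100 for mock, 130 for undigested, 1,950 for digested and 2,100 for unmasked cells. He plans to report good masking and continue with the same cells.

His plan is sound. Trouble arises with broadly MMP-cleavable linkers, which HEK-293T can cut extensively because it expresses MMP-2, -11, -15, -16 and -17. Marimastat then gives partial protection, and complete masking calls for deleting all five, although experience varies between labs and needs checking locally. His linker requires 3C, which these cells lack, so neither measure is needed. The ordinary calculation gives a leak of (130 − 100)/(2,100 − 100), or 1.5%. He should carry on, keeping an undigested control in each run.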